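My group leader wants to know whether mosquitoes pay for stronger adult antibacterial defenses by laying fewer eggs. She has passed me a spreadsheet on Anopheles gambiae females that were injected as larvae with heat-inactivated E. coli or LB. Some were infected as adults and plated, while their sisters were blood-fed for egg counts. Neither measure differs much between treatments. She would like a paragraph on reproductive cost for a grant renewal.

I cannot price a defense until I know these females had it, and the colony counts suggest they did not. Heat inactivation may be the reason. Protection across metamorphosis appears to depend on something staying in the body, and dead E. coli probably does not. Writing "no cost" would be misleading.

I will propose a repeat built around live laboratory E. coli, with roughly 34,000 colony-forming units in 69 nL per early fourth instar. That should leave females with somewhat under half the usual load. Alongside them I need untreated larvae, LB injections, the inactivated preparation and undegradable 1 µm microspheres. The persistence account is only plausible so far. If beads protect, they will support it and let me look for a cost without a live larval infection.

Carryover is manageable. I will use a tetracycline-sensitive strain in larvae, challenge with a resistant one, and select on tetracycline. Unchallenged sisters plated without antibiotic will reveal lingering infection, which might itself affect laying.

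Once improved clearance holds across at least three independent cohorts, I can interpret the egg counts.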